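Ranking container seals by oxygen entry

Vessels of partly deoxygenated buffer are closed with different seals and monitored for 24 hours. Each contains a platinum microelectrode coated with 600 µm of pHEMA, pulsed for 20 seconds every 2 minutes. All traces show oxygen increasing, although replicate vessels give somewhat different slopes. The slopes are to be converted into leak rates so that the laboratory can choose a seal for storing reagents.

**Likely cause.** Part of each slope may come from the measurement. Repeated pulsing under thick pHEMA can increase current magnitude by some two-thirds per day on this schedule, compared with a few percent when read hourly. A pause long enough to restore oxygen does not prevent this, so even a perfect seal could appear to leak.

**Check.** Return the sensors to air-saturated buffer. Readings above their original calibration suggest pulsing drift.

**Remedy.** Repeat with far fewer pulses before ranking the seals, starting at one per hour. Keep the interval at or above kT/E, for percentage drift per pulse k, run length T and allowable percentage drift E. With k = 0.1, a 3% allowance over 1,440 minutes requires at least 48 minutes. Avoid subtracting one drift curve from the old traces, because frequently pulsed sensors drift apart.

**Confirm.** This k is only a starting estimate. Run at least three sensors per schedule for 24 hours in protein-free buffer at fixed oxygen and temperature, and calculate k = 100 × slope × interval / initial magnitude.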